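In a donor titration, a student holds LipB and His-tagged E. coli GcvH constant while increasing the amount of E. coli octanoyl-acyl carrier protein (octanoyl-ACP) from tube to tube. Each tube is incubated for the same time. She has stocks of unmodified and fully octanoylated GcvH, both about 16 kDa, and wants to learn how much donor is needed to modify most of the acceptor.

**1. Which gel should she choose to detect the added 126 Da?**

She should choose 12% SDS-PAGE, after quenching each tube directly in SDS loading buffer to 1×. Rejecting it because the mass changes by less than 1% would cost her a useful assay. Small acidic proteins take up SDS poorly and migrate anomalously, and these two forms resolve better there than on a 12% native gel.

**2. Where will the product appear, and how can she be sure?**

It will appear beneath unmodified GcvH, although it is heavier. The cause is unsettled. She should run her two stocks separately and mixed, along with a no-enzyme control. She also needs a donor-only lane, because ACP runs near 18 kDa, about twice its real mass, and could pass for GcvH.

**3. How does she estimate conversion at each donor level?**

Within each lane, she divides the lower GcvH band's intensity by the sum of both GcvH bands, excluding ACP and LipB. Because the shift is established only as a qualitative signal, she should check this ratio against known blends of her stocks.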